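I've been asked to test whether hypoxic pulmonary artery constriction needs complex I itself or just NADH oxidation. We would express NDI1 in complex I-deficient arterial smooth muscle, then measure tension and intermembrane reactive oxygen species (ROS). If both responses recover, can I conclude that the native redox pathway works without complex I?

Recovery could conceal different signaling. In mouse glomus cells, NDI1 restores the intermembrane response but flips the hypoxic matrix ROS fall into a rise, even with complex I intact. My own hunch is that reduced ubiquinone backs up and stalls NDI1. Arterial muscle might behave differently, so I'll follow matrix-targeted roGFP through baseline, hypoxia and recovery in deficient and wild-type cells, with and without NDI1, verifying the 400/484 nm ratio with 0.1 mM hydrogen peroxide. If constriction returns but the matrix direction departs from plain wild type, I'll report functional rescue with altered matrix signaling.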